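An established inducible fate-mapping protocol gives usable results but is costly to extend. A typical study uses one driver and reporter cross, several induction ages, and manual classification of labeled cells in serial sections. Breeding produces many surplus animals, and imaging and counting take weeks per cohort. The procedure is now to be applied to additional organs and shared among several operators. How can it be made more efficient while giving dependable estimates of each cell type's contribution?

The biggest saving is to replace exhaustive counting with systematic random sampling. Differences between animals usually dominate the uncertainty, so counting more cells per animal soon stops helping. Start with 8 to 12 evenly spaced sections per organ from a random starting point, and score about 200 cells per population of interest, more when labeling is rare. Subsample an existing fully counted cohort to find the least effort that gives the same answer. Use an optical disector when nuclear sizes differ, since large nuclei are otherwise overcounted.

Cut surplus animals by crossing driver carriers to homozygous reporters, making half the pups usable. Homozygous driver sires make them all usable, provided the allele is tolerated and doesn't recombine in the germline. Use both sexes and bank every relevant organ from each animal. Pilot early, middle and late induction with about three animals each, then add ages only where contributions change and size the groups from the observed variance.

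Next, replace classification by eye with a nuclear stain, cell-type markers, slide scanning and automated detection in QuPath, using StarDist or Cellpose. Validate each organ against blind manual counts from animals excluded from training, checking errors by cell type. A nuclear reporter simplifies segmentation, but changing reporters changes recombination sensitivity. Flow cytometry is faster for blood and lymphoid organs, though dissociation distorts proportions in many solid tissues. Clearing suits rare or clustered cells.

For each new organ, include uninduced controls and a short chase to establish leak and initial labeling. A reporter that is faint or silent in one cell type understates its contribution in every animal. Unless yours is already validated there, check that each type is visible in tissue carrying a germline-recombined copy. If a type is faint in that control or unexpectedly missing from the pilot, repeat one induction with a reporter at a different locus, keeping driver, dose and age fixed. Report both the fraction of each cell type that is labeled and its share of all labeled cells, with confidence intervals based on animals.

Give operators one written protocol and a shared reference image set, spread experimental groups across people and batches, and double-score about 10% of images blind. Run one cohort by both methods before switching, agreeing beforehand how much disagreement is acceptable.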